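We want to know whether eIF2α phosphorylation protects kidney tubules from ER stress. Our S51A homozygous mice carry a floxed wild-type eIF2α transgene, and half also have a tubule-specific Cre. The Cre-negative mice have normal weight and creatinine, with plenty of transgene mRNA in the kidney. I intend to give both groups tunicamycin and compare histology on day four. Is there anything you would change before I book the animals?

Your Cre-negative mice have no endogenous wild-type allele, and they still make S51A protein that competes with the transgene's product. Plentiful mRNA may supply enough protein for ordinary life yet too little to survive tunicamycin. Treat them as possible partial loss-of-function mutants, and use Cre-negative heterozygous littermates carrying the transgene as controls. Pilot homozygous and heterozygous carriers, with and without Cre, through day four under close monitoring and humane endpoints. Schedule collection before any group deteriorates. Rescued homozygotes qualify as controls only if their signaling, kidney injury, and survival match those of heterozygotes.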